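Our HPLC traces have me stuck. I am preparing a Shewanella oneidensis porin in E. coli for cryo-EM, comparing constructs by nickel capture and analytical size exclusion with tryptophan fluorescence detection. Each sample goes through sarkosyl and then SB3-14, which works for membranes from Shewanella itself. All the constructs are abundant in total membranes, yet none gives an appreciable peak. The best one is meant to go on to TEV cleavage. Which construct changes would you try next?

Keep your constructs and change the sample preparation. The HPLC sees only what dissolves, and sarkosyl can render an E. coli-expressed porin insoluble despite working in the native host. A missing peak need not mean bad folding.

Divide one membrane batch, omit sarkosyl from half, and extract both halves with 1% SB3-14 or 5% Elugent. Compare equivalent injections and blot all washes, supernatants and pellets. That check matters because the effect's generality is uncertain. Adopt direct extraction if recovery rises, but verify cleavage first, since TEV can fail in SB3-14 while tolerating Elugent.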